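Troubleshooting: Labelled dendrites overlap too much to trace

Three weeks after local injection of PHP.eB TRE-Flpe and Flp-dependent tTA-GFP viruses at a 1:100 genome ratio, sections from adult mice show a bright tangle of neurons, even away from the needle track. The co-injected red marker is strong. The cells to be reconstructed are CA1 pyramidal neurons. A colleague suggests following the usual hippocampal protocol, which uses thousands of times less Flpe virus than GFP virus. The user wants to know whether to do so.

Dilute the Flpe driver as your colleague suggests, to between 1:10,000 and 1:1,000, leaving the GFP amplifier at about 60% of the mixture. That recipe supplies too little driver when it is carried to cells that switch on less readily, such as Purkinje cells, which need about 1:30. Your targets are CA1 neurons, the very cells it suits, so no regional adjustment is needed. The tangle simply reflects excess driver. Inject about 250 nl as usual, wait three weeks and trace isolated cells slightly away from the centre.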